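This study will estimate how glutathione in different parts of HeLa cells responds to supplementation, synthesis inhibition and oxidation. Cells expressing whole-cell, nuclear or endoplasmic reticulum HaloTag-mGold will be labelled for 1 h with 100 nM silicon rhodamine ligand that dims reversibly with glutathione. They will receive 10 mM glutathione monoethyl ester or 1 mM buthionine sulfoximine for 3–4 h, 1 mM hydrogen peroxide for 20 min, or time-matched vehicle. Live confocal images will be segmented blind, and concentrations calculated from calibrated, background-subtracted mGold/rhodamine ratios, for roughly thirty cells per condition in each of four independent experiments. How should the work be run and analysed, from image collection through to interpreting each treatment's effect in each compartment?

Because glutathione dims the rhodamine, the mGold/rhodamine ratio rises with reduced glutathione, provided that mGold stays steady. Peroxide could affect mGold directly or through acidification. However, its chromophore is buried, and it lacks the engineered disulfide of a redox reporter. Mimicking a 30% ratio fall would require a 30% loss of mGold fluorescence, which is unlikely in 20 minutes in buffered medium. Inspecting that channel before and after treatment is a sufficient first check.

Sensor made after labelling carries no dye and also raises the ratio. Over 3–4 hours, the drift might be roughly 10–15%, and time-matched vehicle largely accounts for it. Labelling during the final hour of the long treatments would minimise its effect on absolute concentrations.

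Images should be collected at 37 °C in pH-matched media, with fixed, unsaturated settings, sequential channels and confirmed sensor localisation. Masks should be drawn on mGold so that cells with dim rhodamine are retained. Each cell's background-subtracted, integrated intensities give one ratio, converted using a calibration at matching temperature, pH and optics. Values near the calibration limits should be flagged. Each treatment is then compared with its own vehicle in each compartment, reporting differences and confidence intervals across the four experiments, with a treatment-by-compartment interaction to test for differing responses.

The design should work as planned. The ester should raise glutathione, while peroxide should lower it through oxidation, without necessarily reducing the total pool. Buthionine sulfoximine should cause a modest fall at most, because depletion depends on turnover and 3–4 hours is short. Nuclear and whole-cell readings should largely track together, since glutathione passes through nuclear pores and the whole-cell signal includes the nucleus. The endoplasmic reticulum may respond differently because its supply depends on transport and its lumen is more oxidising. All values describe reduced glutathione concentration, which alone does not give redox potential.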